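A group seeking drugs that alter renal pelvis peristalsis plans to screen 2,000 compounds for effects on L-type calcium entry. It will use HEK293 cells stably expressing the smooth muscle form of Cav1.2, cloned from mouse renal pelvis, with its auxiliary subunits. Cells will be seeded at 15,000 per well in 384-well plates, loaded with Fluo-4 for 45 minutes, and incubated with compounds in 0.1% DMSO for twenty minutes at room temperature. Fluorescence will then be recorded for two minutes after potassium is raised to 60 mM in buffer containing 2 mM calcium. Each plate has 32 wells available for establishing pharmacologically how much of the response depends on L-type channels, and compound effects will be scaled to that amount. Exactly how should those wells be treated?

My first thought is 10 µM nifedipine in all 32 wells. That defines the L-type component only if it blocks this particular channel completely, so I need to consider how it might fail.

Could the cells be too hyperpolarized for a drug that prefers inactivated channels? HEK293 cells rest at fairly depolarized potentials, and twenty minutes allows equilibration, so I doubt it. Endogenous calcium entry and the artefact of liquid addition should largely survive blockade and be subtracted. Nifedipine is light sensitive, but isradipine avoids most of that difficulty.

Does the channel's origin in renal pelvis change anything? Intact tissue may contain several calcium channel types with different drug sensitivities, but only Cav1.2 and its auxiliary subunits have been transferred to these cells. Its smooth muscle form is highly sensitive to dihydropyridines, and depolarization with 60 mM potassium favours block further. There is also little native voltage-gated entry for an off-target action to remove. One saturating blocker is therefore enough.

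What else does the scaling need? It requires the uninhibited response from the same plate, so half of the wells should receive vehicle.

I would give 16 wells 0.1% DMSO and 16 wells 10 µM isradipine in 0.1% DMSO, interspersed across the plate. Both sets get the same dye loading, twenty minutes at room temperature and the normal potassium stimulus in 2 mM calcium, with the blocker concentration maintained during the addition. The difference between their mean baseline-corrected responses is the L-type component, with vehicle defining 0% inhibition and isradipine defining 100%. I am confident that the blocker will remove most of the response and provide a sound floor for the screen.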